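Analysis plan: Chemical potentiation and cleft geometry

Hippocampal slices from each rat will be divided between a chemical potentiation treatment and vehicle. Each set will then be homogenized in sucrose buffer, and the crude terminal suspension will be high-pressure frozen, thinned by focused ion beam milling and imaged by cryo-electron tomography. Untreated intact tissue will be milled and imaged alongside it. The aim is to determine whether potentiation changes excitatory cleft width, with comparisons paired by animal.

Classification will precede measurement. A blinded reader will score each postsynaptic membrane as sealed, open or uncertain. Membranes whose closure cannot be judged because milling truncated them will count as uncertain. Both classes will be sampled from the same supernatant (800 g, 10 minutes).

This separation is necessary because open patches can have clefts near 40 nm, about 30% beyond the intact 31 nm, while their densities appear undamaged. Sealed compartments are expected near 32 nm. If treatment merely raised the open fraction from one quarter to three quarters, a pooled analysis would show about 4 nm of false widening.

The primary outcome will be the treated-minus-vehicle difference among sealed terminals, calculated per animal with fixed landmarks. Other classes and their proportions will be reported separately.

Because the expected widths are provisional and may depend on protocol, we will test whether the open-minus-sealed difference recurs across preparations. Sealed widths will be called native only if vehicle values match intact tissue. Should both classes disagree with it, we will audit buffers, tissue source and measurement settings.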